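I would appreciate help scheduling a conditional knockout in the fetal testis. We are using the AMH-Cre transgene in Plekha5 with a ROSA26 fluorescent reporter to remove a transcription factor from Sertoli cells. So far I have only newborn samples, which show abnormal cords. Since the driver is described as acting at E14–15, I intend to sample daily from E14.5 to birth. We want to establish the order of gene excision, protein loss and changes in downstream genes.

Your series could start after all three have begun. Published dates are upper bounds on onset. This driver can activate a reporter in essentially all Sertoli cells by E12.5, with protein loss roughly a day later and downstream decline following.

1. Collect E11.5, E12.5, E13.5 and E14.5. Sex the youngest by PCR, since they lack cords.
2. Include Cre-positive reporter controls with wild-type target alleles.
3. Identify Sertoli cells by GATA4 or WT1 plus cord position where possible. AMH and SOX9 may fade in mutants. Exclude the PAX8-positive rete.
4. Per embryo, score the reporter-positive fraction of Sertoli cells, the protein-negative fraction of labeled cells, and downstream markers.
5. Confirm excision by PCR on sorted fetal cells, because deleted cells may die before birth.
6. Give each transition as an interval. If your first stage is fully labeled, report recombination "by" that stage.

Evidence for this schedule is limited and results differ between labs, so check one E12.5 litter first. E11.5 remains only a candidate negative, and your protein may persist longer.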